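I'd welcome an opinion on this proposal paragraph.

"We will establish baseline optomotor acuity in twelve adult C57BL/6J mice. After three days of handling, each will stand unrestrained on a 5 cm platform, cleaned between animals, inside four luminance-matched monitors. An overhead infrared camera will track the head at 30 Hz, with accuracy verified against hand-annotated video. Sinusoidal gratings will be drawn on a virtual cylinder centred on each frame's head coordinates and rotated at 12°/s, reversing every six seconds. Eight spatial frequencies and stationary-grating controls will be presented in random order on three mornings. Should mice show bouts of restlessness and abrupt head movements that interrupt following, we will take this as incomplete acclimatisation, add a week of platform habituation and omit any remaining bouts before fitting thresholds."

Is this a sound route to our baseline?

An optomotor test traditionally uses a physical drum, whose stripes move smoothly whatever the animal does. I find myself asking whether this virtual cylinder would behave as steadily. Centring it on the head is sensible, since that keeps spatial frequency constant as the mouse shifts. But using each frame's coordinates passes every small tracking error straight to the screens, thirty times a second and slightly late. The grating could tremble or jump, especially when the mouse rears or grooms. A jump could provoke a head movement, which would then move the grating again.

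Checking accuracy against annotated video does not settle this, because a tracker can be accurate on average and still jitter between frames. The intended movement is only 0.4 degrees per camera frame. With a screen roughly 20 cm away, an error of one or two millimetres could shift parts of the pattern by roughly that much. The stationary controls would not isolate the problem either, since they would presumably be recentred in the same way.

That makes me doubt the final sentence of the proposal. Restlessness and abrupt movements could reflect poor acclimatisation, but an unsteady stimulus could produce exactly the same behaviour. Another week of habituation would leave that fault in place, and omitting the bouts would hide it while the remaining trials could still give distorted thresholds.

My other concerns fall away. C57BL/6J mice are pigmented and follow gratings well, 12°/s is a suitable speed, and six seconds allows following between reversals. Matched monitors and a cleaned platform deal with brightness and odour cues.

I would keep the design with two changes. First, lightly smooth the head coordinates and reject implausible jumps before they drive the cylinder. Second, if restlessness appears, compare interleaved trials with the centre fixed and with live recentring before adding habituation or omitting bouts. I cannot be sure this rig will jitter, but I am fairly confident that assuming poor acclimatisation risks a misleading baseline.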